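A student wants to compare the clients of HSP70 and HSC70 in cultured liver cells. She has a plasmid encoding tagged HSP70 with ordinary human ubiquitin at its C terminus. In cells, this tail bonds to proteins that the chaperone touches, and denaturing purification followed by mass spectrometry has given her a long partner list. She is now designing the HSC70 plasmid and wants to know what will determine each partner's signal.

Most people would simply swap the chaperone gene. Consider, however, how signal accumulates. If conjugates form at rate c and disappear with rate constant k, then dS/dt = c − kS, so at steady state S = c/k.

Chains on the fused ubiquitin's lysine 48 probably raise k sharply for HSC70, which delivers clients for degradation. Essentially every hit can vanish while HSP70 is spared. Arginine cannot anchor those chains, so rebuild both baits with K48R ubiquitin.

Degradation is inferred. One untested check compares both variants' conjugate ladders with and without brief proteasome inhibition.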